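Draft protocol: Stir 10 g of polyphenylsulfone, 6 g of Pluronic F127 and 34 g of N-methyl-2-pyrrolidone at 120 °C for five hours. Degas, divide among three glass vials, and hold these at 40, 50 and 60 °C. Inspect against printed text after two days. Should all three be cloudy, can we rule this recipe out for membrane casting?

Comments: All the trials lie on one side of room temperature. Some polymer mixtures separate on heating, and for them such a search fails however finely it is spaced. Yours, with 20 wt.% polymer and 12 wt.% additive, is one, so three cloudy vials would lead you to discard a usable recipe.

It stays two-phase from 20 °C to about 200 °C, but cold homogenizes it, and separation resumes slowly enough for casting. Replace the holds as follows.

1. After degassing, cool to room temperature and gently remix any layers.
2. Chill sealed at about −16 °C, initially overnight, even if it gels.
3. Let it return, sealed and unheated, to 20–25 °C.
4. If haze remains, chill for longer. If it is clear and smooth, cast promptly with room-temperature tools.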